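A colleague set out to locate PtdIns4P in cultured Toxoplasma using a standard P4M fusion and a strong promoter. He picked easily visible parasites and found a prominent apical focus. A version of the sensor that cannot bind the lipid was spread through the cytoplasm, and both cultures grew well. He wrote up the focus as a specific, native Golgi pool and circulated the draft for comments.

Repeat the mapping with a weaker or dimmer sensor, and require its dense granule staining to match that of parasites with no sensor. High levels of P4M can gather granule cargo into a vesicle cluster that passes for the Golgi, without slowing growth.

The mutant does not settle the matter. A protein unable to bind PtdIns4P would be diffuse whether the original focus was native or induced. Only an independent marker can show whether the structure exists without a working sensor.

He should therefore label GRA3 in sensor-free, P4M and mutant cultures, and classify the cargo as dispersed, clustered or absent. Three replicates with at least 50 vacuoles per culture are appropriate. Clusters should be rare in the controls, so frequent clusters with P4M would implicate the sensor. A focus that overlaps GRA3 well and TgSORTLR poorly strengthens that reading.

For the revised draft, he should try GOLPH3, divide cells into brightness classes and report only classes with undisturbed cargo. He should also avoid calling an induced cluster an enlarged natural intermediate, which remains unproven.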